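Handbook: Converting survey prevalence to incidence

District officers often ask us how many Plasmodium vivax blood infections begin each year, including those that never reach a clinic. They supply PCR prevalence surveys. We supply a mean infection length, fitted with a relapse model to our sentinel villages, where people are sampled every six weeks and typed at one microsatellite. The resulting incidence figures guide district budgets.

Present the incidence as a probable upper bound, because the duration you divide by is probably a lower bound. Single-locus fits tend to break lengthy infections into short ones separated by relapses, shortening both duration and time to relapse.

1. Calculate incidence as roughly P/d, where P is prevalence adjusted for missed detection and d is mean duration in years. This assumes low, stable prevalence and few mixed-genotype infections.

2. Simulate the sentinel design with varied relapse rates, detectabilities and duration distributions, including means several times d. Refit under the original priors, because the credible interval cannot reveal this bias.

3. Recalculate incidence for every true mean that returns an estimate near d, since each remains plausible. If infections last twice as long as fitted, incidence is half as high.

4. Give officers that range and explain that the error probably runs toward too many episodes. Remove the warning only if simulation recovers long durations. The bias has been shown in just one model family, so no universal adjustment exists.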